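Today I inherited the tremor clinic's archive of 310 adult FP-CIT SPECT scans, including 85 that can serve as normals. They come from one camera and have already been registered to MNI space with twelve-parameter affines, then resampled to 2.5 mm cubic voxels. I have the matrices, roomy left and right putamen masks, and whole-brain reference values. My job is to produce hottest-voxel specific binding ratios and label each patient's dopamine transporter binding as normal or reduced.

My main decision is how many voxels to average. Ten milliliters is 640 voxels on this grid, but would that cover the same share of everyone's putamen?

It would not. Registration multiplies volumes by its determinant, DET, which varies inversely with head volume. Native striatal volume rises only as head volume^0.4, so registered striatal volume goes as DET^0.6. In a small-headed patient, 640 voxels would pick out just the bright middle of an enlarged putamen, and I could miss early loss. A large-headed patient would score too low.

First, I will express each matrix A as native millimeters to template millimeters, removing voxel scaling and inverting where necessary. Then I will take DET = |det(A[:3,:3])|. I expect roughly 0.9 to 2.0, centered near 1.4, with the smallest heads at the top. A center near 0.7 would make me suspect reversed matrices.

Next comes the change that matters most: **N = round(640 × DET^0.6)** for each side. That is 783 voxels at DET = 1.4 and 970 at DET = 2.0. I must check that the masks comfortably exceed my largest count.

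I will divide the mean of those N hottest voxels by reference uptake, subtract one, and classify on the lower side. Any old cutoff has to be replaced using my reprocessed normals, because their ratios should come down about 10%.

Finally, I will regress the normal ratios on DET before and after the change. I want a weaker positive trend, a tighter distribution, and cleaner separation from reduced scans. Some trend should survive, as the exponent describes the whole striatum in older adults and may undercorrect the putamen. The approach has had little testing across cameras, so I need these checks before I send out labels.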